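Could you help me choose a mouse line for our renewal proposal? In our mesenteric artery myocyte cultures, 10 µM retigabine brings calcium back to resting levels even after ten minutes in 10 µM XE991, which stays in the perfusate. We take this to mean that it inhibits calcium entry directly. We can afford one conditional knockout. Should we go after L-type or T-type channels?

Traces like yours can arise when retigabine boosts Kv7 channels that XE991 has left working. Your dose spares around half of a Kv7.5-containing current, enough for the opener to drive it past baseline. Kv7.4 is inhibited far more fully and hardly rebounds. Either mouse could therefore be the wrong purchase, so do this first.

1. Profile the Kv7 subunits by quantitative PCR, backed by staining.
2. Above all, clamp your myocytes and measure Kv7 current in vehicle (Iv), blocker (Ix) and blocker plus opener (Ir), with Kv7.4-expressing cells as a reference. If (Ir − Ix)/(Iv − Ix) approaches or exceeds one, the current has been restored.
3. Monitor membrane potential with calcium while increasing XE991. Repolarization and calcium suppression that weaken together favor Kv7.

Budget for a calcium channel knockout only if the effect survives a block you have shown to be nearly total. Published results are mixed, and the rescue of current rests on transfected channels, so let your own recordings decide. Both mechanisms could also operate together.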